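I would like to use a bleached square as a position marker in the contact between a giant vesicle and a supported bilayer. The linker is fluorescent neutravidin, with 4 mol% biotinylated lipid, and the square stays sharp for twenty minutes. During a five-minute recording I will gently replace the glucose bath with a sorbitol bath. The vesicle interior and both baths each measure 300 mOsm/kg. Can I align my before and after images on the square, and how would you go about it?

Yes, the square should make a good marker. Bonds that look fixed after bleaching can be pushed aside when a hyperosmotic shock drives water into the contact and opens blisters that stretch them. Your interior and both baths have the same osmolality, however, and neither solute crosses the membrane appreciably in five minutes. There is no pressure jump to open blisters, so the resting behaviour is the right guide.

Bleach the square well inside the contact and take several reference frames at low laser power. Exchange the bath slowly enough that the flow does not deform the vesicle, and keep the chamber covered and the focus locked. Subtract the background from each frame, then cross-correlate a region containing the square with the averaged reference. Apply the resulting shift to every channel.

Check the alignment by confirming that the corners of the square and the contact outline overlap before and after the exchange. Expect the surrounding patch to stay evenly bright, and read a persistently sharp square as showing that the bonds have stayed in place.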